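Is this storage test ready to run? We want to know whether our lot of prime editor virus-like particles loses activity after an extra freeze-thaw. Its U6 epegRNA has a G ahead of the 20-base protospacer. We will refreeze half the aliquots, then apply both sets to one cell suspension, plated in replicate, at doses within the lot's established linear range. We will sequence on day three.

Best answer: Variation between cell passages is the obvious concern, but your single suspension removes it.

More interesting is the lengthened guide in a brief, unreplenished dose, where a small handicap can become expensive. An appended G can cut particle editing three- to fivefold at some targets, probably in part through poorer loading. That could mislead anyone ranking different guides or judging how editable a site is.

You, however, are comparing a lot with itself. The G may well be lowering its potency, but both arms contain the same guide, and you already have a measurable dose range. Any loss on refreezing is a real property of the material you intend to use. Run the test as written, and compare the two dose curves.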